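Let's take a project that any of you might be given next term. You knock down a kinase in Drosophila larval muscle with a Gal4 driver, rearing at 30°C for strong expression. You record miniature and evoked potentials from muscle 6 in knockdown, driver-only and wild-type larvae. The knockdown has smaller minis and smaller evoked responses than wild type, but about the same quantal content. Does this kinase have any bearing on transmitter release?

You may want to say no, because a real effect should differ from both controls. But look at your driver-only larvae first. At this temperature, a muscle driver alone can shrink minis by about a third, and the neuron compensates by releasing roughly half again as many quanta. Remove that compensation and quantal content lands near wild type, so your rule would discard a real hit.

Instead, divide mean evoked amplitude by mean mini amplitude at each junction. Then express the knockdown's mini size and quantal content as ratios, m and q, to driver controls carrying a neutral hairpin and reared alongside. If m is near one and q is well below one, you have either lost compensation or reduced baseline release. Check hairpin-only larvae against wild type for leak.

Have you found a homeostasis gene? You can't tell yet, because heat itself limits compensation. Repeat at 25°C, confirm the knockdown, and show that a comparable receptor impairment is compensated there. The evidence behind these sizes is narrow and doesn't cover RNAi, so measure your own driver's offset.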